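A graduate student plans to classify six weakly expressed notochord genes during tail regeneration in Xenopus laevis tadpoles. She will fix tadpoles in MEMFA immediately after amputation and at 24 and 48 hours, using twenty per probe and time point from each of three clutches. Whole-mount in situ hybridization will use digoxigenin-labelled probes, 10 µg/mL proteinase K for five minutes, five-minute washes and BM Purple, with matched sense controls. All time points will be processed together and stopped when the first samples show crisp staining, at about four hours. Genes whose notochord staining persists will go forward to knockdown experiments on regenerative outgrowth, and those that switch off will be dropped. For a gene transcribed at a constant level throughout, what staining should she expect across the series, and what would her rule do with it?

A purple signal requires the probe, the antibody and the substrate all to reach the transcript. In a tadpole tail, the notochord lies beneath skin and muscle and is wrapped in a dense collagenous sheath. Five minutes of proteinase K may do little to open that sheath, so we should ask how the reagents get inside at each time point.

In a tadpole fixed immediately after amputation, they can enter through the cut end. By 24 hours, wound epidermis has covered the stump and cells are gathering over the notochord tip. By 48 hours, a regeneration bud lies across the former opening. The route in has therefore narrowed over exactly the period in which she wants to compare expression.

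Processing everything together sounds fair, and it does exclude differences in reagents and development time. However, the most accessible samples will probably stain first and set the stopping time. Four hours is short for a weak transcript in BM Purple, so the sealed samples may still be blank. Sixty tadpoles across three clutches make chance an unlikely explanation, but they would all share this bias.

Could the early colour be background instead? Short washes might leave probe or antibody trapped inside the open notochord, but that should also colour the sense controls, so she can recognise it. A clean sense control cannot reveal failed entry, because it is blank whether or not the probe got in.

For a constantly transcribed gene, then, she should expect staining at time zero, strongest near the cut, followed by faint or absent staining at 24 and 48 hours. Some signal might return in the new notochord tip, where the sheath is immature. The direction of this bias is quite likely, although its size is uncertain. Her rule would probably classify the gene as switched off and drop it, discarding just the kind of candidate she wants.

She should make the classification by hybridizing longitudinal sections, which expose the notochord equally at every time point. Alongside them she should run a probe for a similarly weak transcript expected to persist in the notochord, and drop a candidate only when it fades while that control remains visible.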